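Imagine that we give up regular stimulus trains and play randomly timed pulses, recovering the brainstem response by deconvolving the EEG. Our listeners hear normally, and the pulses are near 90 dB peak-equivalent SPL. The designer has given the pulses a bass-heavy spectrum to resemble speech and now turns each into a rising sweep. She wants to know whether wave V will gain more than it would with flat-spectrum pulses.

She should expect less gain. Deconvolution changes the analysis, but the cochlea is the same. Strong bass reaches the base too, and sweeping probably separates that excitation from the base's own frequencies, so its response shrinks. Extra bass magnifies this penalty while the apex's percentage improvement stays about the same. The support is still thin, so have her test it. She should record swept and unswept pulses under successive highpass maskers, subtract neighboring responses, align them, and calculate 100 × (swept − unswept)/unswept per band. Mere realignment would never give negative values.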